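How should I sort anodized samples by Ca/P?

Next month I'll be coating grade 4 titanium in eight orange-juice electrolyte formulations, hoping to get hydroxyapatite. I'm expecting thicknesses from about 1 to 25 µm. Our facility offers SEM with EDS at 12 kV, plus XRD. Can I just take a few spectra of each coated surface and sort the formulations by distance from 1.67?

Sorting surface spectra by distance from 1.67 is the common approach, but it can favor a coating with no detectable hydroxyapatite over one that is mostly hydroxyapatite. In your system, face-on Ca/P can sit several tenths above the cross-section value, even for thick coatings. Sections match XRD better overall.

Get surface spectra and thin-film XRD first, since the next step is destructive. Then cut, embed in conductive epoxy and polish. Take three line scans across each coating at 12 kV and 5,000–10,000×. On thick coatings, use three points per micrometer and calculate atomic Ca/P for the outer 2 µm. On those near 1 µm, use ten points per micrometer and the outer 0.5 µm, accepting that the beam reaches beyond it.

List both ratios. The difference could come from depth blending or from calcium-rich residue that polishing removes, and neither explanation is confirmed.

If all you need is the formulation that makes mostly hydroxyapatite, XRD on intact samples is enough. For your Ca/P ranking, section all eight and sort on those values.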